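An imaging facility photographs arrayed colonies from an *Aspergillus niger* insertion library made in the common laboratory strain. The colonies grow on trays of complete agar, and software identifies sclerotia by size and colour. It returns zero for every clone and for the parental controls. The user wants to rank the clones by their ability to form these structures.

A count reflects both a strain's capacity and whether the medium draws that capacity out. Complete agar draws out essentially none, so capable and defective clones both read zero, whatever the camera. Ranking therefore requires conditions in which the parent responds. Triton X-100 supplies the stimulus, but fails in complete and minimal media, so the base must change too. Spread 25–100 conidia per 9 cm plate of malt extract agar with 1% (v/v) Triton, and image after six days at 30°C. Compare sclerotia per separated colony with the parent's, among clones that grew adequately.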